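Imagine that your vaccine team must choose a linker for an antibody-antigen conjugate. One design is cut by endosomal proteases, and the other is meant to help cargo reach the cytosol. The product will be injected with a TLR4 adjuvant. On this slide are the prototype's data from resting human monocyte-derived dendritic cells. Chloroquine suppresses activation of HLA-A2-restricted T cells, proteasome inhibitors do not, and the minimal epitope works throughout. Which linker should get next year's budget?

You cannot choose yet, because the case for the endosomal linker rests on two untested assumptions.

The first is that chloroquine affected only processing. Three hours at 25 µM can also reduce surface HLA-A2. A flood of ready-made epitope probably saturates T cells anyway, while the trickle from a conjugate cannot. So stain HLA-A2 under each assay condition, subtract background, and take the ratio of drug to vehicle for every donor. If the ratio falls, MHC-I loss might explain almost none of the suppression or all of it, and you should not spend money on that result.

The second is that resting cells represent the vaccinated state. TLR4 signaling can make presentation depend on the proteasome. The evidence for that is narrow, so test your prototype with and without the adjuvant, delivered at the same moment as antigen. Trust only inhibitors that spare HLA-A2 and viability. If epoxomicin and MG132 both inhibit with adjuvant, and TAP blockade agrees, the cytosolic design deserves priority. If only cathepsin S inhibition works there, favor the endosomal design.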